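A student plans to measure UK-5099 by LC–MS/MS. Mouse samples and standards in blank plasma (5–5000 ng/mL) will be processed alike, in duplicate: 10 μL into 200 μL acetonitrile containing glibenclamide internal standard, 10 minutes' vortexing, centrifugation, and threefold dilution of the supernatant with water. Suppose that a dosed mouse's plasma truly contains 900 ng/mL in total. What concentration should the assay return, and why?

We can follow the drug through the tube, starting with 9 ng in 10 μL of plasma. UK-5099 is a lipophilic acid, so much of it is probably bound to albumin. Could it leave with the pellet? Twenty volumes of acetonitrile denature the binding sites and dissolve the drug, while ten minutes of vortexing helps release trapped material. Its cyanoacrylate group can add to protein thiols, but that reaction is reversible, and unfolding and dilution favour release.

More importantly, our standards go through the same precipitation in plasma. If we recovered only 80% from both, we would still calculate 900 ng/mL. To read 20% low, we would need recovery from dosed plasma to be a fifth lower than from spiked plasma, and reversible binding gives us little reason to expect that.

Now we check the remaining steps. Glibenclamide arrives in the acetonitrile, so it corrects for injection and response variation without necessarily tracking extraction, which the plasma standards already cover. Centrifugation leaves dissolved drug in the supernatant. Could adding water precipitate it or drive it onto the vial walls? We end with roughly 32% acetonitrile and only 14 ng/mL of drug, so precipitation is implausible and adsorption should be small and shared by the standards.

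We should get about 900 ng/mL, within ordinary assay error of roughly 10–15%. This is total drug, bound plus free, because extraction releases the bound fraction. We apply no further correction for the 63-fold dilution, since the standards underwent it too.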